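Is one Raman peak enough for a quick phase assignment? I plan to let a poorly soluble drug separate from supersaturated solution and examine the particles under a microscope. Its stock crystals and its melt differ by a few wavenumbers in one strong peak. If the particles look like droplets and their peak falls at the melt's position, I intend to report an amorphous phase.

No. A crystal form absent from your references can have that peak exactly where the melt does. Separately, particles that look just like droplets can have crystals inside.

Collect wet samples soon after separation and again near the end. Overlay their full spectra on the melt's, including the C–H stretches at 2850–3100 cm⁻¹, and view the same particles between crossed polarizers while turning the stage. Extra peaks, sharper peaks or birefringence call for powder diffraction.

Report amorphous material for those samples that match everywhere and show no order. Until then, write "form unassigned."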